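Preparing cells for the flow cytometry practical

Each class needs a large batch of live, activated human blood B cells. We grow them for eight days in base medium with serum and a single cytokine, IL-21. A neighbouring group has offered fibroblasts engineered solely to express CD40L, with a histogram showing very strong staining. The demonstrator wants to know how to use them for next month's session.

Use them as you would any CD40L feeder. High expression worsens survival when IL-4 is present alongside IL-21, but this preparation includes no IL-4.

1. Seed about 1,000 B cells on a few thousand feeders per well of a 96-well plate, to give ample contact.
2. Add 10 ng/mL IL-21 and renew it when feeding, because it supports strong growth without further cytokines.
3. Count live B cells on day eight before dividing them among students, because yield varies between donors and feeder lines.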